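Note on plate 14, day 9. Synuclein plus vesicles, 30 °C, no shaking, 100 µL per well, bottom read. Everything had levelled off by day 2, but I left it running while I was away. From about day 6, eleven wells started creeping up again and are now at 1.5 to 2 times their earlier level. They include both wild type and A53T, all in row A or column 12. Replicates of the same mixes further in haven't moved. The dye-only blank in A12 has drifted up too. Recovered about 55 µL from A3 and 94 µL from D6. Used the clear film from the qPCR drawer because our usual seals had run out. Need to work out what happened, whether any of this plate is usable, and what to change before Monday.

This is almost certainly evaporation under the qPCR film. All eleven wells are on the edge, A3 lost about 45 µL against 6 µL for D6, and the blank rose without any protein. Going from 100 to 55 µL concentrates everything about 1.8 times, which matches the rise. With the inner replicates flat, I have no reason to suspect a second aggregation phase. The film probably lifted along those two edges, and may be a pressure-activated type that needed firmer application.

The plate is still usable. The kinetics finished by day 2, well before the drift, so I can keep the interior wells throughout and the early edge data, provided those curves overlay their inner replicates and A12 is flat over that period. I'll cut every well at day 3 for analysis and record why. I won't rescale the late data or use material from the dried wells for TEM or seeding, since salt, lipid and protein all became more concentrated.

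Before Monday:

1. Reorder or borrow our usual seals. Failing that, adhesive foil suits a bottom read. Apply it to a dry rim with a roller, pressing round the edges and corners.
2. Lay out samples and blanks in the inner 60 wells, with replicates scattered, and put 200 µL of water in the outer ring.
3. Test the seal over the weekend with 100 µL of ThT in buffer per well at 30 °C. Weigh the plate before and after, and compare corner and centre volumes. I want flat traces and no more than a few percent loss.
4. Set the run to stop at 72 h, unless slower samples need longer.
5. Check the remaining volumes in row H and column 1, if I still have the plate, to catch smaller losses.

If qPCR film is all I can get, I'll press it down hard, tape a lid over it and stick to interior wells for three days.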